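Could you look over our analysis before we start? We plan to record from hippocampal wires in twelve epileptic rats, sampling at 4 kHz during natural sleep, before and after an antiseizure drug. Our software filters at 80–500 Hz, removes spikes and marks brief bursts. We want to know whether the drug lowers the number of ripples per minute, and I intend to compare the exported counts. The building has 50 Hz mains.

Measure each burst's frequency before counting it as a ripple. In human macroelectrode recordings of slow-wave sleep, roughly one such detection in five peaks below 80 Hz, even with steep filtering and spike removal. That proportion may not carry over to rats, but a drug effect on slower bursts could masquerade as an effect on ripples. I would start here.

Draw about 50 events per rat in each condition. Compute a Stockwell transform on one unfiltered second around each, and read the power spectrum when the filtered trace's Hilbert envelope is largest. Locate the peak between 60 and 500 Hz, because starting at 80 Hz would hide the events in question.

Confirm a slow event by finding several regular raw cycles longer than 12.5 ms, a low peak that remains after correction against nearby baseline, and no distinct peak above 80 Hz.

If low peaks are nearly absent in both conditions, keep your labels. Otherwise, measure every event and, as a first approach, report the drug's effect on confirmed gamma bursts and on ripples separately.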